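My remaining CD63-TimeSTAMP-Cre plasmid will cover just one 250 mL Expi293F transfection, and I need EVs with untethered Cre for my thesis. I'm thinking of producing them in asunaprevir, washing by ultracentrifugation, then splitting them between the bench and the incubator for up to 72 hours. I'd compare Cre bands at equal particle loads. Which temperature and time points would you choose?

Neither temperature will help, so spend that plasmid on a culture with no asunaprevir. Made with the inhibitor, these EVs keep virtually all their Cre anchored through washing and 72 hours at either 22 or 37 °C. Made without it, they contain free Cre plus some uncut fusion, and incubation adds no more.

For a future construct, the C1A/S155D Synechocystis DnaB mini-intein loads more free Cre. For this run, stay drug-free from transfection onward, collect at around 48 hours and blot directly after your final spin.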